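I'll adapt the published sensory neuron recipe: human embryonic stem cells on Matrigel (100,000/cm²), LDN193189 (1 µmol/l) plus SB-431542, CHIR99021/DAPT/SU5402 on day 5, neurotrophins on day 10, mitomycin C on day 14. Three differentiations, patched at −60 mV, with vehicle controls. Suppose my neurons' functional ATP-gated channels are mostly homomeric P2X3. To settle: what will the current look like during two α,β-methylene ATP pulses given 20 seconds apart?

I first wonder whether adapting the recipe could change the neurons' identity or maturity. Plating density and Matrigel influence fate, LDN193189 at 1 µmol/l can inhibit other kinases, and the timing of SB-431542, CHIR99021, DAPT and SU5402 affects the subtype mix. But to change the waveform substantially, they would have to favour other receptors, such as slowly desensitizing P2X2/3, which the premise excludes.

Could anything linger and alter gating? The inhibitors and their DMSO should be long washed out. Mitomycin C also damages DNA in neurons, but I would expect that to affect survival and current size. Neurotrophins, particularly NGF, can enhance P2X3 currents and speed recovery somewhat. However, full recovery takes minutes at room temperature, so it would need to be many times faster to restore the second response.

At −60 mV, with fast application of a near-saturating concentration, I expect the first pulse to evoke an inward current that peaks within milliseconds to tens of milliseconds, then decays almost to baseline within roughly a second despite continued agonist. Twenty seconds later, I expect a similarly transient but markedly smaller current, because many receptors remain desensitized. Vehicle should evoke essentially nothing.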